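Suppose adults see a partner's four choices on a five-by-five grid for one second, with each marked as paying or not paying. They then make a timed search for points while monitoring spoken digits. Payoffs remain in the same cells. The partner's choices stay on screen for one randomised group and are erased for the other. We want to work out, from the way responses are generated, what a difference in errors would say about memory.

1. Begin with one trial. Using the demonstration well requires retaining the locations, retaining which paid, and choosing selectively. An exact copy of a demonstration containing a miss scores errors even though every location was retained.

2. Separate the errors. For each person, calculate omitted hits divided by hits shown, and repeated misses divided by misses shown. Hiding raises the second rate while leaving the first about as low as before.

3. Combine people. Let p be the fraction who habitually copy everything, c their mean repeated-miss rate, and s everyone else's. The group mean is M = pc + (1 − p)s.

4. Notice the ambiguity. With hidden demonstrations p is roughly one seventh, whereas with visible ones it is small. Since c is high, this minority raises M substantially. A slight rise in everybody's errors could give the same M, so the mean cannot establish general forgetting. We need p itself.

5. Make p observable. Present zero, one, two, three and four hits equally often. Set aside all-hit trials when classifying, because selective choosers and copiers agree on those.

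6. For each person, divide exact reproductions on miss-containing trials by the number of those trials. A value of at least 0.5 defines a habitual copier. This exposes the subgroup, although the design and threshold have not been tested against alternatives.

7. Compare p between groups with matched timing and instructions. This detects copying without explaining it. Erasure might suggest a recall test, or copying might be a fallback when locations plus payoffs overload memory. The gap in s alone therefore cannot be called the memory cost.

8. If copiers are rare in both groups, average each error type, without inferring forgetting, since imperfect copiers can fall below the threshold. If they are common in either, report p, c and s alongside the overall M.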